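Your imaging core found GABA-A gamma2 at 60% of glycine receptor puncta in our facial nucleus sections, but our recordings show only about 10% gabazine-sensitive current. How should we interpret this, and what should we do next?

The two results are compatible. The 60% counts puncta with detectable gamma2, while the 10% measures GABA-A's share of the current. If 60% of similarly sized synapses each carried one sixth of their current through GABA-A receptors, you would get exactly 10%. My best bet is that many of your synapses have both receptors but are functionally dominated by glycine. Brainstem motor nuclei tend to shift towards glycine release as they mature, and GABA-A receptors can remain opposite terminals that release little GABA.

The recordings could also understate GABA. Its currents are usually slower, so peak amplitude underrates their contribution, and strychnine above about 1 µM can partly block them if applied first. They may also reverse negative to both the glycine currents and the calculated chloride equilibrium, leaving little driving force at your holding potential. Alternatively, our imaging could overstate the overlap, because neighbouring puncta merge at confocal resolution.

Start with the existing data. Check that ages and subnuclei match, then recalculate the gabazine-sensitive share as charge. On our side, we should repeat the analysis in 3D across several thresholds, with one channel shifted to estimate chance overlap. We should also score somata and dendrites separately, since your recordings favour inputs near the soma.

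Evidence for unequal reversals is mixed, but if you held within about 40 mV of the calculated chloride equilibrium, recheck the share near +20 mV with a caesium internal and glutamate blockers. If it changes, measure both components' current-voltage relations in each cell and compare slope conductances.

The most useful new experiment is to record miniature IPSCs in about ten cells from at least three animals, using a high-chloride internal, 0.5–1 µM TTX and glutamate blockers, then add 5–10 µM gabazine. Losing a slow tail from many events indicates mixed synapses, whereas losing a separate slow population indicates distinct GABA inputs. Applying 1 µM diazepam before gabazine can expose small tails by enhancing most gamma2-containing receptors.

If there are few tails, puff 10–100 µM muscimol. A strong response would show that functional receptors are present and point towards limited GABA release, which we could check by staining for GAD65/67 and GlyT2 opposite the double-labelled puncta. If the response is weak, we should validate the gamma2 signal with an independent antibody before you rely on the 60%.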